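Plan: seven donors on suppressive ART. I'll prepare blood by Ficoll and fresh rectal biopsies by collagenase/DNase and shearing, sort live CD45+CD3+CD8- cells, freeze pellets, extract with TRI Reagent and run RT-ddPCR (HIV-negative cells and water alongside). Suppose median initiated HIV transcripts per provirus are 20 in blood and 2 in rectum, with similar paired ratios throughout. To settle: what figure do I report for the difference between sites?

Your numerator is the pool of TAR-containing RNA present when the cells were frozen, so it reflects both production and survival. If the two sites really behaved alike, you would see paired ratios scattered around one, unless something in the handling consistently moved one of them.

The obvious candidate is the digestion, since only the rectal cells get warm collagenase and shearing. However, collagenase and any contaminating RNases stay outside intact cells, and your live gate removes the leaky ones. Stress could alter transcription or turnover inside the cells, but it would have to remove about 90% of the TAR signal during a fairly short preparation to create your result. That is unlikely for this short, structured RNA. Induced elongation would not do it either, because elongated transcripts still contain TAR, and any activation would tend to raise the rectal value. A modest handling effect is plausible, and mock-digesting some blood cells would measure it, but I would not expect anything near tenfold.

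The other source of the same signal is proviral DNA, which your negative cells and water cannot reveal. With two LTRs, a provirus could contribute two TAR copies, which happens to match your rectal value. That would require nearly all the DNA to end up in the RNA fraction, though, whereas a clean TRI Reagent separation carries over only a little. A no-RT well would confirm this, and subtracting such a background would slightly widen the gap.

Report about tenfold fewer initiated HIV transcripts per provirus in rectal than in blood CD4 T cells (sorted as CD3+CD8-), with medians of 2 versus 20. Take the exact figure from the median of the seven within-donor ratios and give their range. It needs no correction for digestion. Describe it as a difference in transcript abundance, consistent with less initiation in the rectum.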